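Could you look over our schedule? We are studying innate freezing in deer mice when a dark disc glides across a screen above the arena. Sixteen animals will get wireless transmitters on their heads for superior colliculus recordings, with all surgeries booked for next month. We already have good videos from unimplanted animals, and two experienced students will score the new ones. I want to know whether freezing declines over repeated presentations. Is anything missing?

Put a pilot ahead of those surgeries. A loaded animal may park its transmitter against the floor or wall, and then neither student could reliably tell freezing from rest. Evidence is limited even in laboratory mice, so see what yours do.

Habituate a few and take session-length, side-view videos without the disc, with and without transmitters. Compare movement, stillness, and head support. If the hardware adds propping or unusual stillness, cut its weight and try again. Should doubtful postures remain common, collect freezing from unimplanted animals shown identical stimuli, and time-lock your recordings to disc onset.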